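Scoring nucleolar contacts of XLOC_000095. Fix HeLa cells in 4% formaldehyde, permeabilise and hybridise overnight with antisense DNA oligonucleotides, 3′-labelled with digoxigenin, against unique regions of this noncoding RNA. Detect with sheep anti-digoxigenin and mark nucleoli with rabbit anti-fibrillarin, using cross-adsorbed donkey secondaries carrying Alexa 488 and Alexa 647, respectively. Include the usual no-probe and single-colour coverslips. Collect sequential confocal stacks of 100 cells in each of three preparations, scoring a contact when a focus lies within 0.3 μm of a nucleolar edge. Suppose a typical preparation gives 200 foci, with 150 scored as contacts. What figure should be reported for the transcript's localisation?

Your count gives 150 of 200 foci, or 75%, so the question is whether anything other than the transcript's position could produce that many contacts.

One possibility is that the staining itself creates signal around nucleoli. Antibody sticking or cross-reaction would show on the no-probe coverslips, and bleed-through would show on the single-colour ones. Both are unlikely anyway with cross-adsorbed secondaries, well-separated dyes and sequential acquisition. Those controls do not test sticking of the oligonucleotides themselves, but that would tend to give diffuse nucleolar staining or many variable speckles. About two discrete foci per cell fits much better with a transcript concentrated at a few sites, possibly where it is made. Even if a quarter of all foci were spurious and every one were a contact, the remainder would still give 100 of 150, or 67%. A scrambled probe would add reassurance, but nothing described suggests an artefact large enough to change the reading.

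Chance proximity also deserves a look, since HeLa nucleoli are large. As a rough estimate, three nucleoli of radius 1.5 to 2 μm have a combined 0.3 μm outer shell of 30 to 50 μm³, in a nucleus of perhaps 700 μm³. Allowing for the inner side of the edge, irregular outlines and axial blur, randomly placed foci might score 10 to 20% of the time, far below 75%.

Provided the usual controls are clean, report that about 75% of XLOC_000095 foci lie within 0.3 μm of a nucleolar edge, defined by fibrillarin. Give the mean and spread across your three preparations, along with the counts, here 150 of 200 foci in 100 cells. This is a percentage of foci rather than of cells or RNA molecules, and it supports preferential localisation beside nucleoli at confocal resolution.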